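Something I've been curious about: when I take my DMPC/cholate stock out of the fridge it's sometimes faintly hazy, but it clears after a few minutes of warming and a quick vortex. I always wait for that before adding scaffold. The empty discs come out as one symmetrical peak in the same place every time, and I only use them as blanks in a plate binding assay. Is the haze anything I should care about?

No, the haze is harmless, and waiting for it to clear is exactly right. How well cholate solubilises DMPC depends on temperature. In the fridge, well below DMPC's transition at about 24 °C, some lipid can separate from the small mixed micelles into larger assemblies that scatter light. Warming and vortexing redissolve it. A stock near that solubility boundary may turn hazy on some days and not others, depending on how long it has been cold.

What matters is that the lipid is dissolved and evenly mixed when you pipette it, so that the scaffold gets the intended amount. A single symmetrical peak in the same place every time is good evidence of that, and such discs are perfectly suitable as plate blanks.

I would only make a fresh stock if its behaviour changed, for example if it stayed cloudy after the usual warming or the disc peak shifted or grew a shoulder. If the wait ever gets annoying, a minute or two in a 30 °C water bath will speed it up. Otherwise, carry on as you are.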